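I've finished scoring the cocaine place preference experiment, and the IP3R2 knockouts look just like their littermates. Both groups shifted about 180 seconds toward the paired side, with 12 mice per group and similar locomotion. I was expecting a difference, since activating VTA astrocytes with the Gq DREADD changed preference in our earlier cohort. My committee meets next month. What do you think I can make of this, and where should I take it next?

You have a useful result: IP3R2 isn't required for cocaine place preference under these conditions. That is compatible with your DREADD finding, because driving astrocytes can alter a behavior without that pathway normally being necessary for it. The knockout also may not silence VTA astrocytes, so they could still contribute.

For the committee, show individual mice and the genotype difference with its 95% confidence interval. Twelve per group only reliably detects effects of about 1.2 standard deviations, so a modest contribution remains possible.

I would take it forward in this order:

- Check what calcium signaling remains in knockout VTA astrocytes. Process signals can persist, and even somata may give a smaller, sustained rise to norepinephrine, so compare response size and shape as well as counting responders. Slice imaging with dopamine and 10 µM norepinephrine in TTX is feasible this month if you have expressing mice. Confirm wild-type responses first, since VTA norepinephrine responses vary between labs.
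- Propose an adult, VTA-restricted manipulation, which avoids lifelong compensation. Astrocytic iβARK targets Gq signaling, while CalEx reduces calcium regardless of its source.
- Try a lower cocaine dose, around 5 mg/kg, if you used 15 to 20, because preference may have plateaued.
- Repeat the DREADD experiment in knockouts and littermates, including ligand-treated controls without the DREADD. Losing the effect would link it to IP3R2, while keeping it would suggest another route, possibly other IP3 receptors.

I wouldn't simply add mice to this cohort. If you still have them, extinction and cocaine-primed reinstatement are an inexpensive way to ask whether persistence differs even though acquisition doesn't.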